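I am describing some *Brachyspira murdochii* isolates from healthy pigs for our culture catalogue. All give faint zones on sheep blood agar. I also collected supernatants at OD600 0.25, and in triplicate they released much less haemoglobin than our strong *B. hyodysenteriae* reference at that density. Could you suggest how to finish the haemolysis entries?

Readings like yours come from whatever activity a culture has at the moment of harvest. In *B. hyodysenteriae*, some strains are weak on plates and in thin cultures, yet match the reference when denser. That may not hold for your species, so check directly. Use pilot growth curves to choose an early and a later harvest, and test both with strong and weak controls at matching densities. Enter "weak" only where lysis remains clearly below the reference at both. Enter any that catch up as "strong, density dependent", and sample again if lysis is still climbing.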